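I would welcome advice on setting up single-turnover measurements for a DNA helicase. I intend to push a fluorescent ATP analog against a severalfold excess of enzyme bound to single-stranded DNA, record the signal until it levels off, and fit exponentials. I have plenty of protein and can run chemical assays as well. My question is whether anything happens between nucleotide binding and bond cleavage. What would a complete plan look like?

Be ready to use more than one analog, because a trace without a slow phase does not show that nothing happens. With PcrA, deac-aminoATP reveals a slow rise that mantATP apparently lacks, though the evidence is thin. It may be that weakly held product leaves and dims enough to cancel the rise. It may also be that the two fluorophores sense different things.

If you see binding alone, work through these steps.

1. Show chemically that your analog is being hydrolyzed.
2. Measure how tightly its diphosphate binds your enzyme-DNA complex. Keep the diphosphate in large excess, vary it, and fit kobs = kon[diphosphate] + koff. Confirm koff by displacement with plain ADP, then divide koff by kon to get Kd.
3. Work out [E]/([E] + Kd) with the enzyme concentration in the observation cell. This approximates the fraction of product that remains bound. About two-thirds is enough for RecD2, but no general minimum is known.
4. If a lot would leave, switch to a hydrolyzable analog whose diphosphate is held more tightly. A working mixture for PcrA is 8 µM enzyme, 10 µM dT20 and 2 µM deac-aminoATP. If nearly all stays, masking is improbable, but try another label anyway in case yours is blind to the step.

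Once you have a slow phase, find out where it belongs.

1. Check that changing the enzyme concentration leaves its rate alone. If the label is mant, make sure the phase also appears with single-isomer 3′-mant-2′-deoxyATP.
2. Time cleavage by quench-flow and phosphate release with a biosensor, using the same analog, since rates depend on the label. Even perfect agreement cannot give the order, because quick cleavage must wait for any slow step before it.
3. Record a trace with ATPγS carrying that label, and confirm that hydrolysis is negligible during it.

Claim a step between binding and cleavage only if the phase passes these checks and is still there in that last trace. Otherwise, report the question as open.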